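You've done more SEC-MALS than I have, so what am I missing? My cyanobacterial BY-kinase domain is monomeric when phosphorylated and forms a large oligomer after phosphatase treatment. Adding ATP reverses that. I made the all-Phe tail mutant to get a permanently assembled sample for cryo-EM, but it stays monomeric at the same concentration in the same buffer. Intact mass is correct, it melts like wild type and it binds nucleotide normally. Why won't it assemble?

My best bet is that the tail tyrosines help hold the oligomer together. In characterized BY-kinase rings, each subunit's tail sits in its neighbor's active site, where a tyrosine hydroxyl can hydrogen bond. Phosphorylation and Phe substitution can both break that contact, so your mutant may be mimicking the phosphorylated monomer, with folding and nucleotide binding unaffected.

For cryo-EM, I'd keep the native tail and change the Walker A lysine to Met or Ala, which blocks autophosphorylation and preserves the hydroxyls. Confirm by intact mass that it is unphosphorylated, and coexpress the phosphatase if needed.

Two other explanations are worth checking while you clone:

- Assembly may need bound ADP, which your treated wild type could have carried through purification. Compare A260/A280 ratios, then rerun the Phe mutant with 0.1 mM ADP and 5 mM MgCl2 in both sample and running buffer. Use refractive index for concentration, since ADP swamps the UV. If it assembles, add Mg-ADP throughout.
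- The wild-type oligomer may contain phosphatase or be an irregular assembly, although reversal by ATP argues against ordinary aggregation. Run the peak on a gel and look at it by negative stain. A ring should give uniform particles and a flat mass across the peak, probably near eight subunits. If phosphatase comigrates, remove it and repeat.

The quickest comparison is dephosphorylated wild type against the Phe mutant at about 1, 3 and 10 mg/mL, with and without Mg-ADP. If only wild type assembles, or the mutant needs much more protein, that points to the missing hydroxyls. Compare concentrations at the peak, because the column often dilutes samples around tenfold.

You may already have your cryo-EM sample, too. Dephosphorylated wild type should stay assembled without ATP, so repurify it by SEC and freeze grids from the fresh peak at 1 to 3 mg/mL. If the rings fall apart on grids, try 0.05% glutaraldehyde for ten minutes on ice, quench with Tris and repeat the SEC.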